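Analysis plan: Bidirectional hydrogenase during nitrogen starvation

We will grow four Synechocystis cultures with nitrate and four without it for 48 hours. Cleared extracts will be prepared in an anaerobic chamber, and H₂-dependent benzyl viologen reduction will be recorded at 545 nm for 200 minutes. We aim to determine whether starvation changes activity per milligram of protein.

Fitting an initial slope to untreated supernatant is customary, but it can miss about half of the attainable activity, and such extracts may stall early despite anoxia. Curve fitting cannot repair that loss.

Every extract will therefore be desalted anoxically into 50 mM phosphate, pH 6.8, containing 10% glycerol. We will then quantify protein and dilute to 0.5 mg/mL with newly prepared reduced glutathione at a final 2.5 mM. Because support for this treatment is limited, a pilot will divide one extract into untreated, desalted, and desalted-plus-glutathione arms.

The primary outcome will be the rate in the steepest 30-minute window. Rates at 0–30 and 120–150 minutes will describe lag and stability. Specific activity, in µmol H₂/min/mg, will equal blank-corrected absorbance change per minute × assay mL ÷ (2 × absorbance per mM × mg protein), calibrated with viologen reduced by titanium(III) citrate. Cultures will be the replicates.

Controls will test whether glutathione alone or hydrogenase-free extract reduces the dye, and whether that extract reoxidizes it. All values will be reported as net rates.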